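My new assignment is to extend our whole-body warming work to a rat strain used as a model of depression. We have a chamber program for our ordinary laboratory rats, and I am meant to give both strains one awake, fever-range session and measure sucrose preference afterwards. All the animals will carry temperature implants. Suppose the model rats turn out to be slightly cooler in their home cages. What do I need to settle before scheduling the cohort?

I need to know what our chamber does to their body temperature, and a cool baseline would not tell me. Among mice, C58/J males rest cooler than C57BL/6J males but reach 39.5 °C in air about five degrees lower, and can overshoot at the C57BL/6J setting. Heat from their hyperactivity is one candidate explanation, alongside weaker heat loss and greater metabolic heat at any activity level. I therefore cannot clear my rats just because they look quiet.

Rat strains may differ too, although the mouse settings are not numbers I can borrow. I will agree a removal temperature with the veterinarian and watch two or three model rats beside our ordinary ones, several degrees below our program. I will read the implants frequently and increase the heat only if they level off under target.

If they run hotter, I will first try giving them a cooler program, and record air and body temperatures for both strains. Otherwise, unequal heating could pass for a difference in mood response. The cohort waits until each pilot rat stays in range for a complete session.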